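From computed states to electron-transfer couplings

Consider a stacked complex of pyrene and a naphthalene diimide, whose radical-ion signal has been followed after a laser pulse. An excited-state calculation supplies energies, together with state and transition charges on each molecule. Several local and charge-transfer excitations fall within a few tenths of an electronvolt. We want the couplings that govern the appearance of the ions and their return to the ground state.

The calculation returns energy eigenstates, which mix charge-localized states. To undo the mixing, we diagonalize Δq, the donor-minus-acceptor charge matrix. For two states, the rotation angle satisfies tan 2θ = 2Δq₁₂/(Δq₁₁ − Δq₂₂). Rotating the Hamiltonian gives |V| = |ΔE sin 2θ|/2, hence the fragment charge difference formula:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Now admix a local excitation. Its contribution to Δq₁₂ is misread as coupling and multiplied by ΔE. With a 2.4 eV gap and a denominator of 1.8, a stray 0.03 e produces 40 meV. Thus even fairly pure states can have recombination couplings overstated 30- to 100-fold, whereas separation couplings, across small gaps, rise or fall by about threefold at most.

The rotation must therefore span the ground state and every low-lying excitation. Find U that diagonalizes the full Δq, and form H = UᵀEU, where E is the diagonal energy matrix. Group states by charge eigenvalue, near 0 or ±2, and rediagonalize H within each group. Elements connecting groups are the couplings.

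The effect is not found consistently, so enlarge the basis until values settle and test the rates against your measured decay.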